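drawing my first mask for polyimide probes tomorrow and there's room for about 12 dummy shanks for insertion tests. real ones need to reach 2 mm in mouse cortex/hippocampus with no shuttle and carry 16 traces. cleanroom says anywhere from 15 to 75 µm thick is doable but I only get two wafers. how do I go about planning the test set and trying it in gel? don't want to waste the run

Buckling is your main constraint, and stiffness scales with thickness cubed, so I'd make one wafer 25 µm and the other 50 µm, the safer bet. Draw three widths (100, 150 and 200 µm) at two lengths (2.5 and 3 mm), in duplicate, all with 20 degree tips and handling tabs. Blunter or thicker tips can make conical cracks in gel, so force keeps climbing. Sixteen traces at 5 µm pitch fit the narrowest, if your lithography allows.

Glue the tabs to a rigid holder and insert vertically into 0.6% agarose at about 20 µm/s, using fresh spots and filming from the side. Sharp tips don't give low force in every lab, so check cracks with dye and friction by withdrawal force. Afterwards, push each against a hard surface on a balance to measure buckling load.

Choose the smallest that inserts straight and withstands about 3 mN, allowing margin over roughly 1 mN for penetration. Gel lacks pia and may crack differently, so confirm in fresh brain with the dura removed.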